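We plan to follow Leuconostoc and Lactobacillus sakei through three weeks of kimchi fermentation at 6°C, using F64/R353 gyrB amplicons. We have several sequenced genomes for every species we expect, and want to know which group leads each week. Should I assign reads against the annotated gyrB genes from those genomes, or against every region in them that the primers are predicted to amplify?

The usual fear is that species will be missing from the reference, but your genomes take care of that. What separates your options is that the narrower one leaves some product uncounted. If the portion left behind differs between groups, a comparison measures recovery as much as abundance. Biofilm staining has this trouble: ethanol can release less of the bound dye from treated films than from controls, so a real increase stays on the glass.

Here the leftover would be reads from parE, a paralogue that these primers also amplify in Firmicutes. In chilled meat it provides 60–90% of Leuconostocaceae reads, but only about 30% for L. sakei. Ignoring it cuts the first count 2.5- to 10-fold and the second only 1.4-fold. Kimchi strains may differ, but I suspect you would see L. sakei take over too early.

Choose the second reference, making sure that it contains both genes, labelled by gene and species. In your first run, calculate parE/(gyrB + parE) for each species, which will show how uneven the loss would be. Report abundance as a species' summed reads over all gyrB and parE reads in the sample. Don't halve anything, since summing doesn't inflate the parE-rich species in meat. A mock community of your kimchi isolates should show whether that carries over.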